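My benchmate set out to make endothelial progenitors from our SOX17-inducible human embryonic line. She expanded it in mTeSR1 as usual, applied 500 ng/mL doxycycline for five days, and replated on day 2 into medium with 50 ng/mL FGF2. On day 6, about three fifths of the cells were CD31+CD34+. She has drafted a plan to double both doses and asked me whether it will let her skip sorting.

Her induction is sound, and doubling the doses is unlikely to help much, particularly with FGF2 already past its plateau. The better target is the expansion stage. She should grow the line in albumin-free E8 for three or so passages before adding doxycycline, leaving everything else unchanged. Such adaptation may add around thirty percentage points, which could make sorting unnecessary. Because it has not been shown across lines, she should also induce a parallel mTeSR1 culture and measure CD31/CD34 in both on day 6 before changing her routine.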